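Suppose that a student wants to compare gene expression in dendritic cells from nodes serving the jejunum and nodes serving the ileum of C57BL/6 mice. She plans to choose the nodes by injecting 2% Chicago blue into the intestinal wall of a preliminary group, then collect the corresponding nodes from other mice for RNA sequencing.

**1. What could weaken her comparison before any RNA is extracted?**

She could put nodes in the wrong group. Chicago blue, like Evans blue, travels too widely along mouse intestine, lymphatics and nodes to assign them cleanly. Mixing nodes from different segments then dilutes regional differences in expression.

**2. Would any black ink solve this?**

No. AMI black Chinese calligraphy ink forms a local deposit and colors the draining node within seconds, but Pelikan India ink gives a deposit with no visible drainage. The distinction rests on qualitative observation of one product per type, and its cause is unsettled. Choosing AMI works regardless of the explanation.

**3. How should she select her samples?**

During non-recovery surgery on the preliminary group, she should inject 10 µl of AMI into the subserosa of the chosen segment, using a horizontal 29G needle with its bevel up. A small pocket confirms placement. She should photograph at 1 minute, expecting one or two marked nodes, and then collect and sequence cells from the matching nodes individually in her main group.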